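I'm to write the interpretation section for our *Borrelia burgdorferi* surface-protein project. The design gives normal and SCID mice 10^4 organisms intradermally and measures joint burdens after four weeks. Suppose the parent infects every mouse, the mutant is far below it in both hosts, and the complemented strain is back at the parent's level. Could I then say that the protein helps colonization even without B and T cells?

When would I distrust this dose? I would if the mutant equaled its parent in SCID mice, because an inoculum that shows a defect in normal animals can obscure it there. That rests on anecdotal experience with the DbpA/DbpB mutant, and it would call for trying tenfold fewer organisms.

Here, though, the SCID gap is already plain, the parent infects reliably, and complementation ties the gap to the gene. A lower dose isn't needed to expose it. I'll keep 10^4 and conclude that the protein contributes to colonization without adaptive immunity.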